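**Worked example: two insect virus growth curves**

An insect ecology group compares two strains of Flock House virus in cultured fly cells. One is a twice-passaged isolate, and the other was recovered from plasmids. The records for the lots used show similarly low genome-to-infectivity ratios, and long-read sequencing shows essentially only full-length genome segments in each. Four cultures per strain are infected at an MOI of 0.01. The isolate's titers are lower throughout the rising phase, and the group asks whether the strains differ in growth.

Unequal passage histories ordinarily call for caution. Passage can enrich particles with incomplete genomes, which go uncounted in an infectivity assay but hinder complete virus in cells that receive both. An MOI of 0.01 does not reliably prevent this. For uncharacterized stocks, the remedy is to compare growth at 0.001, 0.01 and 0.1, and to regard a disadvantage restricted to the upper doses as a likely property of the preparation.

In this example, the contents of the preparations are already known. An excess of noninfectious genomes would raise the genome-to-infectivity ratio, and deleted forms would appear among the sequencing reads. Neither is seen in the very lots that were used. A dose series would test indirectly for something that direct measurement has already addressed.

The standard analysis therefore applies. Convert the titers to logarithms and model them by strain and sampling time, treating each culture as a repeatedly measured unit. Estimate the gap before the plateau, with a confidence interval. An interval that excludes zero supports a growth difference between the strains in this cell line.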